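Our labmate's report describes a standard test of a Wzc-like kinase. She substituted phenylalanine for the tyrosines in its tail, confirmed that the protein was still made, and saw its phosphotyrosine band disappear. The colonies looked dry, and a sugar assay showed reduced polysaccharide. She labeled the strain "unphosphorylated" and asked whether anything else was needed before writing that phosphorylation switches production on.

The blot shows that phosphate is absent, but the protein could still behave as though it were present. Where tyrosine hydroxyls help bind the oligomer, removing them can separate subunits much as phosphorylating them does.

Her claim needs three strains with native tails: a catalytically dead kinase carrying alanine at the Walker A lysine, a phosphatase knockout, and their combination. Each needs the sugar assay, since plates can conceal overproduction. Relative to the parent, her interpretation predicts less polymer from the dead kinase and more from the knockout. The opposite result means phosphorylation restrains production. The combination should produce like the dead kinase and lose the knockout's phosphotyrosine signal. She should also check kinase abundance, especially if both single mutants decline.

Her original strain counts as an unphosphorylated mimic only if it matches the dead kinase. Otherwise, she should compare their oligomers with phosphatase-treated wild type by size-exclusion chromatography with light scattering. That check matters because the contact explanation is inferred from related structures and isolated domains.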